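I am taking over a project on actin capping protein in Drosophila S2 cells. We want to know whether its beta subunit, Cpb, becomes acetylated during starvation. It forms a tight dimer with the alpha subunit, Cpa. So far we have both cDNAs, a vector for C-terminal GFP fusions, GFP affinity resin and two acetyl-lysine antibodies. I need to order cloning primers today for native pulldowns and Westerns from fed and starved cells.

The GFP should go on Cpa. Fusing it to Cpb could suppress the very acetylation I am looking for, even if the dimer forms normally. That happens with the yeast septin Shs1, though I do not know whether Cpb is susceptible. I will pull down Cpa-GFP under native conditions, verify the untagged Cpb band, and compare acetyl signal per unit of Cpb between fed and starved cells. Before we use any Cpb fusion, however small its tag, its normalized signal must match that of the untagged protein.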